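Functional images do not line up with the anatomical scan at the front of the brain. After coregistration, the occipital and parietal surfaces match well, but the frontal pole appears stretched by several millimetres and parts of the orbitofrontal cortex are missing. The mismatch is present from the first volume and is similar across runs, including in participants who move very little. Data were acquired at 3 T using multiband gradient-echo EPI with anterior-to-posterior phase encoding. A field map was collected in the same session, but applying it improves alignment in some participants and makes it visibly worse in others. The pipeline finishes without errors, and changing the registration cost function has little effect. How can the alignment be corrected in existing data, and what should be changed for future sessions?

This is almost certainly susceptibility distortion near the sinuses, plus orbitofrontal dropout. You can unwarp the stretching, but lost signal cannot be recovered. The inconsistent correction has three likely causes, in this order:

- The polarity or scaling is wrong for some participants. Compare PhaseEncodingDirection, TotalReadoutTime and field map echo times between good and bad cases, reconverting with dcm2niix if necessary. Check Hz versus rad/s, and don't divide echo spacing by the multiband factor.
- The field map is poorly masked or unwrapped. Look for abrupt frontal jumps or a noisy rim, then rebuild it with a tighter magnitude mask.
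- The map doesn't match the runs. Check file assignment, magnitude-to-EPI alignment and shim settings. Registration can fix small movements, but not a reshim.

The quickest test is to unwarp one bad participant's mean EPI with both polarities and overlay the anatomical white matter boundary. The wrong sign roughly doubles the distortion. If reversing it works, trace the metadata or phase subtraction error. If neither works, inspect the map.

Then use rigid boundary-based registration, ideally with the single-band reference, and apply all transforms in one resampling. For unusable maps, fall back on fMRIPrep's fieldmap-less SyN correction. Mask out dropout and check group coverage before interpreting orbitofrontal results.

For future sessions, I would make these changes:

- Collect AP and PA spin-echo EPI for topup, about three volumes each, matching the functional geometry, echo spacing and shim. Repeat after repositioning.
- Shorten the readout. Twofold in-plane acceleration roughly halves distortion but costs SNR, so keep multiband at about 3 or 4 with it.
- Reduce dropout with 2 mm slices, a TE of 25 to 30 ms and a tilt of about 30 degrees from AC-PC, piloting the tilt direction. If orbitofrontal cortex is a main target, consider multi-echo EPI.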